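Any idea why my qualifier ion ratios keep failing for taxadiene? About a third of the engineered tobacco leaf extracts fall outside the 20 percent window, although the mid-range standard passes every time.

My best bet is a coeluting leaf compound adding to one of your ions, since the clean standard passes. Tobacco is rich in diterpenoids that share fragments with taxadiene. However, a mid-range standard won't reveal problems at either concentration extreme, so first plot the ion ratio against peak area for all your samples.

- Failures scattered across the range, or tracking leaf age or batch, suggest interference. Overlay the ion traces, looking for shoulders or offset apexes, and check an untransformed leaf extract. Slow the ramp to 3 to 5 °C/min around taxadiene, or pass the hexane extract through a small silica plug, which retains oxygenated compounds while taxadiene runs through.
- Failures tracking HMG-CoA reductase (HMGR) constructs suggest an induced interferent, which untransformed controls can miss. In N. benthamiana, and possibly other tobaccos, HMGR can raise a compound sharing m/z 122 and 272 that elutes just before taxadiene on HP-5ms. Look for m/z 218 and 203 on the leading edge, and run HMGR without the synthase. If it's there, separate the peaks before quantifying.
- Failures among the smallest peaks suggest a weak qualifier, particularly m/z 272. Use selected ion monitoring with about 50 ms dwell, or concentrate the extract. A constant interferent also hurts small peaks most.
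- Failures among the largest peaks suggest saturation of m/z 122, which inflates the relative qualifier signal. Dilute five- to tenfold and reinject.

Check too that both ions are integrated over the same boundaries, excluding the minor taxadiene isomer nearby.

To confirm, run low, middle and high standards in both solvent and control leaf extract. If only the qualifier is contaminated, validate a cleaner one, and your concentrations probably stand. If the quantifier is affected, requantify those samples rather than widening the window.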